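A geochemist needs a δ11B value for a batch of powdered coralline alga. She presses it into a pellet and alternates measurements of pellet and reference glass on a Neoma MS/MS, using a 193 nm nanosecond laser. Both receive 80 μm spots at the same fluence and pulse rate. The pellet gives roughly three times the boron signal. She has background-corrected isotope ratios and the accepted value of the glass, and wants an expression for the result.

Let r be an observed 11B/10B ratio, R the true ratio and f the instrumental response, so that r = fR. If f drifts slowly, averaging the glass readings on either side estimates it at the time of the pellet measurement:

f = mean(r_glass)/R_glass.

The next step assumes that this f also applies to the pellet. With such equipment, the assumption breaks down when the carbonate spot is made larger than the glass spot, which shifts the answer to heavier values. Here both spots are 80 μm, giving an area ratio of exactly one, so no size term enters. The threefold signal does not alter this, because common spot size is what is required, and neither intensity nor mass removed has to be equal.

We may therefore substitute directly:

R_pellet = R_glass × r_pellet/mean(r_glass).

Since each true ratio is proportional to 1000 + δ11B, this becomes

δ11B_pellet = (1000 + δ11B_glass) × r_pellet/mean(r_glass) − 1000.

This is the conventional bracketing equation, and she can apply it unmodified. She should average her replicates, include the uncertainty of the glass value, and check a secondary carbonate as in any session.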